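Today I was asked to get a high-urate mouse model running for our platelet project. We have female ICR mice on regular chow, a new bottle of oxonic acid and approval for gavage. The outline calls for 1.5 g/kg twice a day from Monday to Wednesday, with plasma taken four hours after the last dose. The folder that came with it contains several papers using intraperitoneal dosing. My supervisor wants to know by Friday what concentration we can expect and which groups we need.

The natural first move is to take the injected response, note that our dose is much bigger, and promise at least a doubling. I can't justify that. This oral schedule can leave ICR plasma looking like saline plasma at four hours, apparently because uricase keeps working. My working ratio is therefore one, and I'll only borrow numbers where species, strain, route, dose, duration, purine intake and sampling time agree with ours.

How do I get an increase, then? I can put 1.5 g/kg inosine in each dose, though roughly 120 µM is all I should expect. That is low-normal for a human, so I should stop calling it high urate. My fallback is potassium oxonate alone, 250 mg/kg orally each day for a week, which can raise urate in male Kunming mice. I'd have to look for the kidney injury that comes with it and work out the magnitude and timing myself. I can't say whether strain, duration, dose or assay explains the contrast.

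These expectations rest on little evidence, and labs don't all agree, so the pilot matters most. I need four arms: saline, inhibitor, inosine and both together. Samples at around one, two, four and eight hours should tell me whether there's a peak we would otherwise miss.

At the bench, I'll have ice-cold 5% perchloric acid ready for immediate plasma dilution and book the instrument within a day. I'll make fresh stock near 0.5 mg/mL, as old refrigerated alkaline stock at 5 mg/mL may have crystallized. Standards will initially reach 300 µM (1 µg/mL is 5.95 µM) and go low enough for saline and inhibitor-only samples. The pilot will settle both limits.

For platelets, my key comparison is combination versus inhibitor, with inosine alone revealing precursor effects. I'll confirm urate on the assay day, since it falls back within one to three days of stopping. Any claim about tissue urate will need its own measurement.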